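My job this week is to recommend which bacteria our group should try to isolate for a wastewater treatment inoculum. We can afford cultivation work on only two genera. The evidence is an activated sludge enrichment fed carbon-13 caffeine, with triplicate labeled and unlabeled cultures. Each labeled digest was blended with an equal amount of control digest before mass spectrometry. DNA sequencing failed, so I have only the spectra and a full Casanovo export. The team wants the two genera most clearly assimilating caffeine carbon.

The shortlist depends on which sequence gets credited with each labeled spectrum. If I search the full export, real peptides must compete with misreadings that weigh the same and differ by a few residues. Those misreadings were generated to explain these very spectra, so some will win, and decoys will not expose them. A true caffeine consumer could lose enough peptides to drop off my list. Weeding out bad hits later would not give them back.

So the decisive move comes before searching. I will pool predictions from the unlabeled cultures, since heavy labeling defeats de novo sequencing, and retain only scores above 0.99. That sacrifices some good sequences, but it can release even more from competition.

Next I will search all runs against these entries as whole peptides, with cleavage off and a 1% false discovery rate, and pass the results to MetaProSIP. The blended control digest provides the light reference peptides.

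Support for 0.99 is narrow, coming from defined or enriched cultures with Casanovo 3.5 and MS-GF+. I will therefore run fresh searches at 0.95, 0.98 and 0.995 and look at which spectra switch sequence. Refiltering one result could never show a rescued peptide. The winning cutoff is the one with the most labeled peptides present in at least two samples and matching proteins of credible sludge organisms.

To check errors, I will add tryptic sequences from an organism that cannot be present and compute E(1 + 1/r)/(T + E). Here E counts foreign peptides identified, T counts target peptides identified, and r is foreign entries divided by target entries. I want roughly 1%. Near misses evade this check, so I will also watch the share with no reference match.

Only then will I assign lowest common ancestors, with leucine and isoleucine merged and three replicated peptides required per taxon. Unplaced or odd labeled peptides get similarity searches. I will nominate the two genera with the strongest replicated labeling, noting that a scarce consumer could have been missed.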